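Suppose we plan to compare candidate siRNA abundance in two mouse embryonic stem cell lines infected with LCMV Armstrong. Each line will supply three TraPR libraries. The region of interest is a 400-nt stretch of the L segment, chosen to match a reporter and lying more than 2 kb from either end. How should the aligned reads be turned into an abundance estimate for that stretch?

Begin with what contributes to the count. Dicer cuts double-stranded RNA into pieces of about 22 nt, which motivates a 21–23-nt window. Over a whole LCMV segment, that window contains N = T + R reads, where T counts terminal reads with a non-templated 5′ G and R counts the rest. In stem-cell TraPR libraries, T is substantial and its origin is unresolved. Whole-segment conclusions therefore need checking with both N and N − T.

However, a read belongs to T only if it starts at a segment terminus. Our stretch lies over 2 kb inside, so T = 0 and the two counts are identical. Flagging would change nothing.

The ordinary estimate follows. Counting multimappers once, calculate for each library:

Abundance = 1,000,000 × (21–23-nt reads in the stretch) / (all 18–32-nt reads).

Length alone does not demonstrate dicing, so also look for a peak near 22 nt, reads on both strands and 22-nt phasing. Compare the two lines using the unfiltered abundance alongside those standard checks.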